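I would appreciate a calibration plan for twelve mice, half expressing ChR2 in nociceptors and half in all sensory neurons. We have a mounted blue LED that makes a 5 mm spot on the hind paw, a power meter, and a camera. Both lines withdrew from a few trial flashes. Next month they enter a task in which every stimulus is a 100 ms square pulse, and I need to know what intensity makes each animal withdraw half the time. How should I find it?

An ordinary pulse threshold series will do this. Pulses can mislead when the aim is to decide whether different sensory populations drive behavior alike, because abrupt light synchronizes firing and can mask differences that emerge under slow ramps. You are calibrating for a task made entirely of 100 ms pulses, so that pulse is the right test stimulus.

1. Measure power at the paw's position, through the floor. Divide by the spot area, about 19.6 mm², to obtain intensity. Keep the distance and spot size as they will be in the task.

2. Habituate the mice, and decide beforehand what counts as withdrawal. Stimulate only when the animal is still and its paw is flat.

3. Start low, since thresholds with this spot can lie below 0.5 mW/mm². Choose five intensities that run from rare to nearly certain withdrawal for that mouse.

4. Give five 100 ms pulses at each intensity. Two minutes between trials is a sensible starting interval, though it is not a proven optimum. Wait longer if the animal is still licking or guarding.

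5. Review the video, and repeat any trial in which the light missed the paw. Keep properly aimed trials without a response, since they help define the curve.

6. For each mouse, plot the fraction of withdrawals against intensity, fit a rising sigmoid, and read off the 50% point. If the responses do not bracket one half, shift the range and measure again.

7. Look for drift over the session, and check that opsin-negative mice do not react to your highest setting.

Shortly before the task begins, give each mouse several pulses at its estimated threshold to confirm that it still responds on roughly half. Report the values as thresholds for 100 ms pulses with a 5 mm spot.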